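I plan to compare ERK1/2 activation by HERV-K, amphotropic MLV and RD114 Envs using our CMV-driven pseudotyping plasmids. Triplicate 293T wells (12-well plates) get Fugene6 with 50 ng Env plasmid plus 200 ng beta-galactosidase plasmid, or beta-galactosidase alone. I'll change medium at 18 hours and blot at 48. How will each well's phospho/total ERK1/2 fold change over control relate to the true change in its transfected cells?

A blot pools ERK from every cell in the well, whereas Fugene6 delivers plasmid to only some of them. Co-delivered plasmids mostly enter the same cells, so the lysate is a mixture of Env-expressing cells and cells at baseline. Dividing by total ERK corrects for loading, but leaves that mixture in place.

Each well's fold change will therefore generally understate the change in its transfected cells. If a fraction f expresses Env and responds F-fold, the well reads approximately 1 + f × (F − 1), assuming similar ERK content and baseline phosphorylation across cells and little signalling to neighbours. For illustration, a true fivefold rise reads as threefold with half the cells expressing, and 4.2-fold with 80%. An inactive Env reads about onefold either way.

Could a comparison Env read onefold simply because it isn't expressed? That would require a faulty construct, and these are your pseudotyping plasmids, driven by a strong promoter in the cell line routinely used for that job. Making functional Env in 293T cells is their ordinary use, so this is an unlikely explanation for a flat result.

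With similar transfection efficiencies, the dilution is shared and the ranking of the three Envs holds. Bring the control to the same 250 ng of DNA, and stain parallel wells with X-gal if you want a rough value for f. The change in transfected cells is then approximately 1 + (observed fold change − 1)/f.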